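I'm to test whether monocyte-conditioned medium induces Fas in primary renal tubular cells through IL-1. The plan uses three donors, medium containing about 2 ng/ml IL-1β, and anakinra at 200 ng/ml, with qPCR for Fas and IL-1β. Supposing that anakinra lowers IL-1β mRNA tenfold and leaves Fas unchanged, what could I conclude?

Most people would suspect dead anakinra, but that tenfold fall would show that it works.

What bothers me is judging an incomplete block under strong stimulation. A response that tops out early stays put while most of its support disappears. Old mice can produce nearly youthful inner-ear emissions despite losing many of the hair cells responsible, possibly because the survivors suffice.

My survivors would be the unblocked receptors. In these cells, tens of picograms of IL-1β per milliliter induce Fas almost fully, so I'd probably need around 98% blockade before it moved. I could wrongly acquit IL-1.

One receptor's targets can saturate at widely different doses, so the control transcript can't speak for Fas. I'll measure Fas across an IL-1β dilution series, then seek a nontoxic anakinra dose that returns it near baseline against at least 2 ng/ml recombinant IL-1β. Until that control works, I can only write that sufficient blockade wasn't demonstrated and IL-1 may contribute.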